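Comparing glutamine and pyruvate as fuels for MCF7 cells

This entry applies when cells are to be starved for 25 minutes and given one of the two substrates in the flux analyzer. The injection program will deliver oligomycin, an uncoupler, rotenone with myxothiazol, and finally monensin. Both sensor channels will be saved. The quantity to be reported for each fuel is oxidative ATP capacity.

1. Identify the signal behind the result. Sugar-free MCF7 cells given respiratory inhibitors and monensin can produce an acid signal worth about a sixth of the glucose-fed glycolytic capacity. That matters for glycolytic capacity, total capacity and flexibility. Oxidative capacity is calculated from oxygen consumption, so it needs no such adjustment.
2. Check the blanks and confirm that cells remain attached, because drift or cell loss would distort the oxygen rates.
3. Subtract the rate left after rotenone and myxothiazol from the earlier oxygen readings. This removes non-mitochondrial consumption.
4. Take maximal respiration from the uncoupled readings and allow for proton leak using the oligomycin readings, since oxygen spent on leak does not drive ATP synthase.
5. Convert to ATP with the standard P/O ratios for each substrate, counting two oxygen atoms per molecule. Use separate ratios because the fuels give different yields.
6. Normalize to cell number so that seeding differences do not pass for fuel effects. Report one oxidative capacity per fuel, exactly as the standard calculation gives it.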